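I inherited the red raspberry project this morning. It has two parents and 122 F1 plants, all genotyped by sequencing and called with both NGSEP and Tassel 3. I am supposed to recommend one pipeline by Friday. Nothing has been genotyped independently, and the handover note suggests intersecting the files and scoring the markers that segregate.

Intersecting would hide what I most need to see. Excess heterozygote calls mainly create SNPs at monomorphic positions, and can survive even GQ 99. I'll classify each entire output by observed heterozygosity instead.

Under 0.2, I'll treat all minor-allele calls as mistakes, and I expect any large gap here. Over 0.8, I'll tally homozygous progeny and heterozygous parents. In between, I'll tally minor homozygotes and inconsistent parents where minor allele frequency is at most 0.37, and homozygous parents otherwise.

Keeping those tallies apart, I'll sweep GQ and compare pipelines where their in-between sites supply equally many calls.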